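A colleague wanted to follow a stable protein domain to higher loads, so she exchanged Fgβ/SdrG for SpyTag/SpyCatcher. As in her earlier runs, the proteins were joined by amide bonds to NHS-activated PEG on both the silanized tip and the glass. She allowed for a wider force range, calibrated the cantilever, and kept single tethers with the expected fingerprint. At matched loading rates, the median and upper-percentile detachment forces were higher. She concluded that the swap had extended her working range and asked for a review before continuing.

Her conclusion is sound. The circumstance in which covalent pickup can reduce the attainable force involves fresh maleimide-thiol anchors. Those are thought to gain strength during repeated reversible pulls, as tension helps hydrolyze their succinimide rings. A tether that is captured covalently and pulled only once misses that benefit.

Her proteins are attached through amide bonds at both ends. The NHS group leaves during coupling, so no succinimide ring remains in the load path, and the earlier runs had no such strengthening for the new ones to lose. The ordinary weakest-link reasoning applies: removing the link that used to release first lets the tether hold until the next weakest one fails.

She should continue with covalent pickup and her chosen range, with no alkaline soak or pre-stretching. Her fingerprint selection and her comparison of distributions at matched rates are appropriate. As in any run, she should check that the largest deflections stay within the detector's linear range. She can report the values as detachment forces of the whole tether, and describe the domain's stability up to the loads she reached.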